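Screens in cultured pigment cells are meant to find substances that stimulate pigmentation. Grown alone, however, the cells lack a hormone that their neighbours in skin provide. An extract that amplifies this hormone's signal can look inactive, even while the positive control works perfectly.

Transport assays have a similar blind spot. Cells depleted of the export protein SEC23A deliver small amounts of cargo almost normally, probably because a related protein suffices, but fall behind with large amounts. In both assays, a negative result may mean only that the relevant cue or burden was missing.

**Exercise**

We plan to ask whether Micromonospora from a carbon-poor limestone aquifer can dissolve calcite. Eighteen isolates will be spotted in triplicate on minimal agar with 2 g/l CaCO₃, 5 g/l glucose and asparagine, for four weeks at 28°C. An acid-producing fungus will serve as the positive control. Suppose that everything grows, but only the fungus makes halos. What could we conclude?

**Solution**

The design relieves a pressure that these organisms normally face, so any behaviour that depends on the pressure could be missed. Carbon scarcity is the counterpart of the hormone or heavy cargo, although the cases need not share a mechanism. As in the pigment screen, the control shows only that the readout works. Declaring the bacteria incapable might wrongly remove them from further work on weathering.

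We could report only no detectable dissolution on this medium. Among cave Streptomyces, glucose favours clearing on dilute nutrient agar but often prevents it on minimal agar, and the reason is unknown. Whether Micromonospora behaves similarly has to be tested.

Run all eighteen on minimal agar with 2 g/l CaCO₃ and no added sugar, paired with identical plates containing 5 g/l glucose. Include uninoculated plates, and record growth and halos separately at four weeks. Clearing confined to the sugar-free plate would show suppression, and would establish a capacity to dissolve calcite in the laboratory. Call no isolate negative until it has been tried on that plate.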